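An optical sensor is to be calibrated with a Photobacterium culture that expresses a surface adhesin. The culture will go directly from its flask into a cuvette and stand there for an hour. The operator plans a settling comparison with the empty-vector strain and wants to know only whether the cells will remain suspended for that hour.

The settling comparison answers this directly. Pellet dispersal needs checking when negative settling and biofilm results are used to declare a protein without effect, because adhesins can slow the breakup of centrifuged Photobacterium damselae while escaping both tests. This operator makes no such claim, and asks only about a standing suspension.

Match the starting densities, leave the cuvettes undisturbed at the working temperature, and record OD600 at the sensor's height throughout the hour. If replicate cultures stay within the calibration's tolerance, use the suspension without stirring.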